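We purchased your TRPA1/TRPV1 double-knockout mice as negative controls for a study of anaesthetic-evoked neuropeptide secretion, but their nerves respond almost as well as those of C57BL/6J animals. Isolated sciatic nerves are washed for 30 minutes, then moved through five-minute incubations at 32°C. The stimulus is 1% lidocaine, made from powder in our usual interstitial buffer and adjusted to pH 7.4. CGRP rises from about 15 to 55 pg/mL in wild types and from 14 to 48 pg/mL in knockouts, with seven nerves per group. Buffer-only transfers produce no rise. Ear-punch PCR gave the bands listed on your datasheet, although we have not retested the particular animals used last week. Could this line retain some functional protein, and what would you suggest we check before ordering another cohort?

The likeliest cause is your lidocaine concentration rather than residual protein, so I would hold off reordering. A 1% solution is about 37 mM. By 30 mM, lidocaine releases CGRP from sciatic nerve without either channel, partly through internal calcium stores, while wild-type release falls, so the genotypes converge. Repeat at 10 mM (2.89 mg/mL hydrochloride monohydrate, pH 7.4), where wild types should respond strongly and knockouts barely at all.

At 1%, lidocaine also adds appreciable osmolarity, can disturb membranes and might interfere with the immunoassay. Buffer-only transfers control for none of these. Without using animals, you can assay your lidocaine solution alone and spiked with CGRP standard. If it shifts the readings, use matched standards. Check the weighing, osmolality and pH after gassing too, since alkaline drift increases the membrane-permeant fraction. Also regenotype any tissue from last week's animals for wild-type and mutant alleles at both loci, to exclude a mix-up.

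If knockouts still respond at 10 mM, challenge separate nerves with 1 µM capsaicin and 100 µM allyl isothiocyanate, followed by 60 mM KCl. Wild types should respond to all three, and knockouts only to KCl.

If so, compare 3 and 10 mM lidocaine with an osmotically matched sucrose control, and use the concentration that best separates the genotypes. Release persisting in calcium-free buffer with EGTA would suggest leakage or internal calcium stores.

If knockouts respond to either agonist, please send us the animal IDs, gel images and release data so we can investigate before you buy more.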